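Dear student,

Fifteen minutes in lithium borohydride bleaches many antibody dyes in a tissue section. Yet AZDye 488 attached to EdU, a label for newly copied DNA, inexplicably stays bright and can masquerade as the next marker imaged.

Similarly, storing milk in ethanol seems sure to expose bacterial DNA to the digestion that removes host DNA. Enough can nevertheless remain for sequencing, again for unknown reasons. Both signals outlive their expected destruction, which brings me to your proposal.

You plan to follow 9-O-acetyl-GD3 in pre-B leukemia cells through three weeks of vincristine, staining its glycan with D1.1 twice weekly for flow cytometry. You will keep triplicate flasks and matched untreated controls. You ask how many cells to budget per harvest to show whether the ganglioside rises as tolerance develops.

A budget for cytometry alone assumes that a protein gel, like the bleach or the ethanol, would leave nothing worth measuring. You would then count any increase in antibody-binding protein as extra lipid.

But 9-O-acetyl sialic acid on proteins can survive SDS-PAGE and transfer. D1.1 reveals numerous bands in pre-B leukemia lysates, including one around 75 kDa and another around 100 kDa ascribed to sialylated nucleolin. Their share of cell staining is unknown. Budget three portions per harvest, sized in a pilot: one for cytometry, one lysed in 1% Triton X-100 at pH 7.4 for a D1.1 blot, and one extracted without alkali to measure the ganglioside by mass spectrometry.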